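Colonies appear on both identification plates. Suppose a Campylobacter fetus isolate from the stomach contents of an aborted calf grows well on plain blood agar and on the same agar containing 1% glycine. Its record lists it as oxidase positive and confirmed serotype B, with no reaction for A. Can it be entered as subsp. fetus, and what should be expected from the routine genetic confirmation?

The serotype is the useful detail, because it is confirmed as B and not AB. Glycine growth misleads when it is the only basis for naming a mammalian isolate, since subsp. venerealis, including biovar intermedius, can also grow at 1%. Here, serotype B independently supports subsp. fetus, so the ordinary reading is reasonable and there is no need to calibrate plates at higher concentrations. Expect the genetic check, which is routine for bovine reproductive isolates, to agree. Enter the isolate as presumptive subsp. fetus and process it as usual.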